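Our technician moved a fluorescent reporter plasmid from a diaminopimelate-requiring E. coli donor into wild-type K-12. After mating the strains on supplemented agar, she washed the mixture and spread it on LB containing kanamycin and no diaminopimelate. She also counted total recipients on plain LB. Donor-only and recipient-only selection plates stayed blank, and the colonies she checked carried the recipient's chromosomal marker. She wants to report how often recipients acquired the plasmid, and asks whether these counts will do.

Colonies on such plates arise when a recipient takes in the plasmid and becomes resistant, while the donor fails for lack of diaminopimelate. The layout resembles a containment test, where LB can be misleading. In that test, the cells being counted are mutants that have partly overcome a need for a wall precursor, and they may be too fragile to grow without sucrose and magnesium in the agar.

Here the cells being counted are wild-type K-12 carrying a reporter. They make their own precursors and build normal walls, so they need no osmotic support. Any weak donor mutant that bursts is a cell she wanted to exclude anyway, and the marker check supports the identity of the colonies.

Her LB counts are therefore the right ones to use. She should correct each for dilution and plated volume, then divide transconjugants per milliliter by total recipients per milliliter. She can report that ratio with its spread across independent matings, along with the mating time and the blank controls.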